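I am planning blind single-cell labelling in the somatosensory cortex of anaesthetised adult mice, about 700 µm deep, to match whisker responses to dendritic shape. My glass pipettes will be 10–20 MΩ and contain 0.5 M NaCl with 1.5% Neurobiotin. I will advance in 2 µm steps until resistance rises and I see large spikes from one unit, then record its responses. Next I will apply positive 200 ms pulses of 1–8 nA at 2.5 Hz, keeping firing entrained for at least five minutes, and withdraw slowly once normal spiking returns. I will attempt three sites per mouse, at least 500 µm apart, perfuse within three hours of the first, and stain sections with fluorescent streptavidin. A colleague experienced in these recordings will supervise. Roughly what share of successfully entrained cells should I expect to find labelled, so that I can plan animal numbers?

Entrainment is the best sign you can get during a juxtacellular recording that tracer is entering the cell. Firing that follows nanoampere pulses shows close electrical contact with the membrane, and positive current drives Neurobiotin out of the pipette at that spot. Your solution, pipettes and pulses are conventional, and five minutes is usually enough to fill a soma and its dendrites. Since you are counting only entrained cells, the many failed approaches of a blind search do not reduce this particular share.

A cell could still die after filling, or be torn as you withdraw. Waiting for normal spiking and retreating slowly make both less likely, and your colleague can help you recognise the broadening spikes that signal injury. Tracer loss is a small concern within three hours, which also leaves time for dendritic spread, even if distant axons remain incomplete. The depth is no obstacle to staining, because streptavidin reaches the cell through your sections.

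Will a labelled cell be the one you recorded? A neighbour occasionally takes up tracer, but a single large unit under current control usually corresponds to a single filled neuron. Sites 500 µm apart should have clearly distinguishable somata, even where their dendrites overlap. Nothing in your plan suggests a systematic mismatch, so I would expect scattered losses from faint fills, delayed damage, double labelling and sectioning.

I would expect roughly 80% of well-entrained cells to be labelled, with 60–90% plausible in a new operator's hands. That is an estimate from how the method works, and the share with dendrites complete enough to reconstruct will be somewhat lower. Animal numbers also depend on how many attempts reach entrainment. If two of your three sites do, you would recover about 1.6 cells per mouse.

Go ahead with the protocol as it stands, and budget on 70% recovery of entrained cells. At two entrained cells per mouse, twenty labelled cells would need about fifteen mice. Update that number from your own yield after the first four or five animals.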